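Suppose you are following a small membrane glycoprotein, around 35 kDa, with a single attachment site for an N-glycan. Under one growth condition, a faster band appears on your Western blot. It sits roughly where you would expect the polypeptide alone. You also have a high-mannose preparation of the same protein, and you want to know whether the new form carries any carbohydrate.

Such bands can arise through heavy trimming or complete glycan loss, and approximate position cannot separate the two. So digest your high-mannose preparation with Endo H and, separately, PNGase F, and load them next to each other. Endo H leaves one GlcNAc. Although it adds merely 0.2 kDa, that product can run visibly higher. Evidence for this is limited, so check that your own gap repeats. If it does, an unknown matching the PNGase F band probably lacks the glycan. Without a gap, your gel cannot tell one sugar from zero.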